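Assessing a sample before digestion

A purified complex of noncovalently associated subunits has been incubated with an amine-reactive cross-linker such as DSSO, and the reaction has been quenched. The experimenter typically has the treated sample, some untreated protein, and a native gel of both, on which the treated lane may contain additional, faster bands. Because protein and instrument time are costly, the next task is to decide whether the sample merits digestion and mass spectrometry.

The decision should rest on the assembly state in solution. A treated complex may come apart during native electrophoresis while remaining whole in buffer, so rejection on the gel alone can waste sound material. Lysine modification may weaken a contact without bridging it, although this explanation is untested. Evidence for the effect is narrow and its frequency unknown, so each sample must be checked.

1. Regard any native gel band that appears after treatment as provisional.
2. Perform size-exclusion chromatography (SEC) on treated and untreated protein, using the same column, physiological buffer and similar concentrations. The resin must separate the complex from species of half and double its mass. Since shape influences elution, the untreated peak is the reference. If that control itself dissociates, substitute another solution measurement at the working concentration.
3. When the profiles agree, collect and digest the treated peak, even if it splits again on a native gel. When larger or smaller species appear, retain only well-resolved fractions of intact complex. Reject the batch only if recovery is insufficient.
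4. Run reducing and nonreducing SDS gels, including untreated controls, to tell cross-links from disulfides. Neither loss of monomer nor a prominent fully linked band is required. Small or lysine-free interfaces may yield few bridges in a successful reaction, and additional reagent cannot join surfaces without suitable residues.
5. For a homo-oligomer, digest the monomer and oligomer bands separately. Links from reduced monomer lie within a subunit. Assign a link between subunits only when extracted ion intensities confirm its absence from the monomer, because identifications are often missed.
6. Map the links onto a structure, if one exists. Most DSSO links should have alpha carbons within about 26 Å. Longer spans suggest flexibility, model error or contaminating conformations.

Matching elution does not establish an unchanged conformation, and an absence of links does not establish an absence of contact.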